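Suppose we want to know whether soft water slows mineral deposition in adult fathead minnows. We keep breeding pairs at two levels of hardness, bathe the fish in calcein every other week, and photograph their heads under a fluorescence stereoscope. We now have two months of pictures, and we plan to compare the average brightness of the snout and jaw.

Remove the breeding tubercles from your measurement before you average anything. Breeding males carry these keratinized spikes on the head, and a stereoscope adds any light from them to the light from bone.

In zebrafish, calcein enters the dead cells that cap each tubercle. Shedding removes that glow within a day, and the caps stain again after 7–14 days. Skin renewal can thus pass for mineral loss and recovery, and subtracting a starting image cannot cancel something that keeps changing.

So lay out all the pictures of one fish and mark every place that ever bears a tubercle, glowing or dark. Widen those marks to cover the halo, then measure both bone and background outside them. If too little bone remains, you need confocal stacks, with the epidermis masked before projection.

I am extrapolating from zebrafish, so do not assume that minnows share the staining or its timing. Cut frozen sections of a stained head to see where the dye sits, and follow a few males daily to learn when they shed.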